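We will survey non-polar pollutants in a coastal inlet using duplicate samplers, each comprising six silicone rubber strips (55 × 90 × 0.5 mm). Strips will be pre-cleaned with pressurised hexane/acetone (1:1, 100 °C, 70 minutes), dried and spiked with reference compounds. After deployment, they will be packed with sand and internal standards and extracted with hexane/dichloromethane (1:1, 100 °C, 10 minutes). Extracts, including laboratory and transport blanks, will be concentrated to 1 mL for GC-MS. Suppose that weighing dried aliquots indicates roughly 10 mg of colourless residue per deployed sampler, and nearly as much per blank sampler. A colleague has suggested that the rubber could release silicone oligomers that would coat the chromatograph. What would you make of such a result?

I start with the blanks: they hold nearly as much residue as the deployed samplers, so most of it cannot have come from the inlet. Could it be solvent residue or sand fines? Good solvents should leave far less than a milligram at these volumes, and fines should be largely retained by the cell filter and look like powder. That leaves the rubber as my main suspect.

Would seventy minutes of pre-cleaning have removed everything extractable? Six strips make about 15 cm³, or roughly 18 g, so 10 mg is only about 0.06% of their mass. Untreated silicone can contain a percent or more of uncrosslinked material, so even a very effective wash could leave that much. Hot hexane/dichloromethane swells the rubber strongly and gives the remaining chains another chance to escape. A colourless residue fits well.

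Then I ask whether that is enough to matter. At 10 mg in 1 mL, a 1 µL splitless injection delivers about 10 µg of residue alongside picograms to nanograms of analyte. The smaller siloxanes would give interfering peaks and foul the source, while the larger ones would accumulate in the liner and column head, acting as extra stationary phase. I would expect drifting responses and deteriorating peaks over a sequence, which blank subtraction cannot repair.

I therefore think your colleague is right: this is most likely silicone oligomer, and the extracts need further clean-up before injection. I would check a dried aliquot by infrared, looking for the Si–CH₃ band near 1260 cm⁻¹ and Si–O–Si absorption at 1000–1100 cm⁻¹. Then I would put all extracts, including blanks, through size-exclusion chromatography to remove the larger oligomers, verifying analyte and reference compound recoveries and checking for remaining siloxanes at m/z 73, 207 and 281.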